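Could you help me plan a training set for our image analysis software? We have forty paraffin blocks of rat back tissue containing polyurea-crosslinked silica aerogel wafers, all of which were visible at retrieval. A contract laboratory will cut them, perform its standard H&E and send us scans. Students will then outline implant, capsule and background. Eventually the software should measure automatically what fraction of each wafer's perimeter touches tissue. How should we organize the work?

The usual course is to order standard slides and annotate whatever comes back, but your students would probably be outlining holes. This aerogel tolerates embedding and cutting, then readily washes off Superfrost, silane or poly-L-lysine slides as staining begins. Your software would learn to call empty glass an implant and could not measure true contact.

First, specify egg albumin-coated glass in the contract, since it can keep the wafer in place through staining and coverslipping. Order 5 µm sections with spares.

Next, have the laboratory pilot one specimen and an unimplanted wafer, photographing each before dewaxing and after coverslipping. Albumin has had little testing, so release the batch only once the aerogel is present at both stages.

Then use the unimplanted section to teach annotators the material's own staining, striations and uneven focus. Have them label missing wafers and disrupted borders as not assessable, exclude those regions from training, and request recuts.

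Finally, divide the length touching tissue by the assessable perimeter. Report this as surface contact only, because light microscopy cannot resolve growth into nanometer-scale pores.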